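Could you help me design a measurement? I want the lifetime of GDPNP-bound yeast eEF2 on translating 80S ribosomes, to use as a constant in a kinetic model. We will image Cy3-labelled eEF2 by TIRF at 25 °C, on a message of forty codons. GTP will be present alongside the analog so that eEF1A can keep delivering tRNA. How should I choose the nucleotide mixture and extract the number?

Notice that you will be timing a blocked enzyme while the ligand that could unblock it is in the same solution. A binding pocket that looks shut may still exchange its contents over seconds. If it does, each vacancy either admits the productive ligand and ends the wait, or admits another blocker and extends it. The mixture then helps to determine the duration.

For eEF2, GTP would be the way out and GDPNP the extension. A lifetime taken from a GTP-rich mixture would be too short for a model of analog-rich conditions. That is only a suspicion in yeast, but on bacterial ribosomes a higher GDPNP:GTP ratio makes long EF-G events several times longer as well as more common, probably because the factor escapes by exchanging analog for GTP without leaving.

So use three mixtures, such as 1:9, 1:2 and 3:1 GDPNP:GTP, at constant total nucleotide, and add a GTP-only control. Record for several minutes, and aim for a bleaching lifetime about ten times the longest expected dwell. Fit two exponentials to each mixture by maximum likelihood, giving each its own slow lifetime and slow fraction. If only the fraction rises, your model can use one constant. If the lifetime rises too, exchange is supported, and each value must enter the model with its ratio.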